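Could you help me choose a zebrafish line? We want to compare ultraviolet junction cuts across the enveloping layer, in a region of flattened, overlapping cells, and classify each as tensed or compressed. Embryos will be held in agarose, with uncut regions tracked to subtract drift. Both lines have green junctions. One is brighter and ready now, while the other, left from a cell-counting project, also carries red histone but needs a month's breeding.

Drift is the usual worry, but your uncut regions take care of that. What concerns me is how little room separates the target from its surroundings. When a tool damages a volume and only the target is visible, a shot can look clean while breaking something else.

In your cells, that could be a nucleus tucked under a junction. In the fly amnioserosa, which mostly moves inward after cutting, nuclear hits are associated with outward movement, for unknown reasons. Whether fish behave likewise needs checking, and their recoil may be quite real. But the brighter line couldn't tell you, and you might classify compressed sites as tensed.

Wait for the histone line. Take a two-colour stack before each shot, and cut clear of all nuclei. Reimage afterwards, score hits blind to direction, and report them separately. Include a pilot aimed deliberately over and away from nuclei: true tension should produce outward movement even when they are spared.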